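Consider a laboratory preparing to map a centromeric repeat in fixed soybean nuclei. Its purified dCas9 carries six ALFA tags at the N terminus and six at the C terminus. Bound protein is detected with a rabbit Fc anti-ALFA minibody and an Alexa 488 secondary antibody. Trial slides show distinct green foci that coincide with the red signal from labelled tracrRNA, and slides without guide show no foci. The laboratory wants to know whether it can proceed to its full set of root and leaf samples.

Tag number deserves attention whenever this two-layer stain is used with short arrays. Three copies per terminus, for example, yield only about half the brightness of six per terminus. The protein described here already has six at each end, so that loss does not arise and the work should proceed with the existing stock. Doubling the arrays again would weaken labelling and raise background.

The routine procedure applies.

1. Bind the ribonucleoprotein, then wash, post-fix and block.
2. Incubate with minibody, diluted 1:500 in 1% BSA/PBS, for one hour at 37°C in a humid chamber.
3. Give three five-minute washes in PBS.
4. Incubate with the anti-rabbit secondary, diluted 1:100, for one hour at 37°C, and wash again.
5. Dehydrate, air-dry and mount with DAPI.

These dilutions are workable starting points and have not been shown to be optimal. Each tissue should have its own no-guide control, against which the antibodies can be titrated. Agreement between green and red foci remains the check that the stain reports bound complex.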